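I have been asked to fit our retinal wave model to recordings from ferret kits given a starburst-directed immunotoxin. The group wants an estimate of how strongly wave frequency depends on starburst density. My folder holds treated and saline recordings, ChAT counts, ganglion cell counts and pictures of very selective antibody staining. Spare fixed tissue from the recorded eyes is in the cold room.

Most people would lower the model's starburst density and start fitting. That assumes nothing else died, which staining cannot tell me. Horizontal cells might be equally depleted despite decent ganglion cell survival. The evidence is slim, so I'll check our tissue. I need vertical sections at matched eccentricity, stained for ChAT and calretinin, with horizontal cells counted separately along the inner nuclear layer's outer edge. I'll compare 1 − (treated density / control density) across classes and confirm surprises with calbindin. If both populations fell substantially, my fit cannot isolate dependence on starburst density.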